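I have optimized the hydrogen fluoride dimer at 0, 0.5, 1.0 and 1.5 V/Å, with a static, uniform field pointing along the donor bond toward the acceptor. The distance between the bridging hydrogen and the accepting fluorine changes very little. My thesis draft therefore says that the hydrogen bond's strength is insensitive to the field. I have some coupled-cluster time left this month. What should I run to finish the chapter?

Hold that conclusion until you have binding energies against monomers in the same field. In this dimer, the contact length can stay nearly flat up to about 2 V/Å while polarization and charge transfer strengthen the bond. The contact's force constant cannot settle it either, since curvature is different from well depth.

First, check that you followed the field-favored linear conformer everywhere, including zero field, with automatic reorientation disabled. Obtain CCSD/aug-cc-pVTZ geometries and harmonic frequencies.

Next, optimize one hydrogen fluoride molecule at each field with its dipole aligned, and compute its frequency. These are your most important new jobs. A zero-field reference would credit the hydrogen bond with stabilization that the separate molecules receive anyway.

Run triple- and quadruple-zeta CCSD(T) on both species. Extrapolate correlation energies with (64E₄ − 27E₃)/37 and add the large-basis Hartree–Fock energy. Your main figure is D(F) = 2E_monomer(F) − E_dimer(F), where larger means stronger. Say that it includes deformation and reorientation costs.

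Then pick out the donor stretch by its displacements. Plot Δν = ν(F) − ν(0) against both field and D. Show the monomer too, since it shifts by roughly 80 cm⁻¹ per V/Å unaided. A growing red shift and a longer donor bond support strengthening above about 0.5 V/Å. Near that field, a red shift can appear with little or no gain in binding, so let D decide. This guidance is qualitative and coarsely sampled, so add fields to locate your onset.

To explain the trend, run symmetry-adapted perturbation theory with the field on. Check its total against the coupled-cluster interaction energy for monomers frozen in their dimer geometries and orientations, rather than against D. Expect electrostatics to provide about half or more of the attraction, with induction gaining share and dispersion losing it.

Finally, watch for convergence failures beyond about 1.5–2.5 V/Å, and confine your claims to the isolated dimer.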